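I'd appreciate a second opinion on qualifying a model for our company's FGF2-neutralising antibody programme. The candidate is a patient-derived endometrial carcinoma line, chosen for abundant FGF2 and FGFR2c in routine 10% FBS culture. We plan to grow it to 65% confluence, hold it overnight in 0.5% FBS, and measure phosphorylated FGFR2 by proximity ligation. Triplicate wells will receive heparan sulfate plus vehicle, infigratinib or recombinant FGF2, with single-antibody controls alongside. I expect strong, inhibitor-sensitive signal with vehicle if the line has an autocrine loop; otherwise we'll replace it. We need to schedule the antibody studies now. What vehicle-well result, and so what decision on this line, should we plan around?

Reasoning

A strong vehicle signal requires the cells to make FGF2, release it and display FGFR2c at the moment of fixation. Ligand and receptor abundance were established in 10% FBS, whereas phosphorylation will be measured after a night in 0.5%. The decision therefore depends on the loop surviving serum withdrawal, which has not been shown for this line.

Several other risks are already covered. Single-antibody controls address ligation background, infigratinib tests dependence on FGFR kinase activity, and added heparan sulfate makes a cofactor shortage unlikely. Recombinant FGF2 shows whether the receptor and assay can respond, but it bypasses the cells' own ligand supply.

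That supply is vulnerable. FGF2 expression responds to serum and growth signals in many cells. The protein also lacks a signal peptide and leaves by an unconventional route, so abundant cellular FGF2 need not mean much is outside. Changing the medium removes accumulated soluble ligand, and a starved, subconfluent culture may replace it slowly. Matrix-bound FGF2 could sustain signalling, and some carcinomas keep their loops running without serum, but neither can be presumed here. If starvation lowers the supply, vehicle wells will resemble infratiginib wells while recombinant FGF2 gives a clear response. Every control would pass, and a usable model could be discarded.

The result to plan around is therefore a weak vehicle signal that cannot justify replacing the line. This is a substantial risk rather than a certainty. Keep the line provisionally, and add matched wells kept in 10% FBS, comparing vehicle, infigratinib and an established FGF2-neutralising antibody with its isotype control at both serum levels. Schedule the antibody studies to follow that comparison, using whichever condition shows FGF2-dependent phosphorylation, and replace the line only if neither does.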